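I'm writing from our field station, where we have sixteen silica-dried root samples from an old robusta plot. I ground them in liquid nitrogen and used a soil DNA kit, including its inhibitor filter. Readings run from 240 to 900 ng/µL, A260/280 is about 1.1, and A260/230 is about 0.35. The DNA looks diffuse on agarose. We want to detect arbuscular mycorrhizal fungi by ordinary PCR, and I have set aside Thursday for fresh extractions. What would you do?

Spend Thursday amplifying what you have, because I expect bands. Coffee roots release compounds that spoil the ratios without necessarily inhibiting Taq at working dilution. A short, multicopy target also tolerates scarce, somewhat fragmented DNA.

1. Divide each reading by 20 to get its dilution factor, which is 12 to 45 for your set. Enough template should remain even though the readings are probably inflated.
2. Put 2 µL into a 25 µL Taq reaction with 1 µM each of AMV4.5NF and AMDGR.
3. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
4. Accept a distinct band near 300 bp if the no-template control is blank. Confirming its identity requires sequencing.
5. Retest failures with more and less template. Spike a reaction with amplifiable DNA, since a failed spike indicates inhibition.

Avoid switching to CTAB for better ratios, as those preps can fail outright. Evidence here is thin and covers only band detection in colonised roots, so validate separately for quantitative PCR or community sequencing.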